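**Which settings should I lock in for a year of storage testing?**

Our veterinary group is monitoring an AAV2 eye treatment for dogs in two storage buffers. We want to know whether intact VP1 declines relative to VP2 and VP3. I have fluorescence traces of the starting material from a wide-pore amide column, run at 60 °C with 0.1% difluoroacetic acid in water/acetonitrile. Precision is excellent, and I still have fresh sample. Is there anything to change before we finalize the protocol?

**Accepted answer**

Yes, set the column to about 25 °C and measure your starting material again. You need the area labeled VP1 to represent VP1, and at 60 °C a good part of it can be counted as VP2. These proteins elute close together in amide-HILIC, and warmth erodes their separation. That can cut VP1:VP2 roughly twofold, enough to swap which looks more abundant before storage has done anything. Excellent precision cannot reveal this, and VP3 will look much the same either way.

There is little evidence on how well 25 °C carries between columns, so spend a day running one vial at 25, 45 and 60 °C. If VP1 shrinks as VP2 grows while their total holds steady, you are seeing overlap. Lock in the temperature that separates them best, provided recovery and carryover are satisfactory, and extend acquisition to catch the later peaks.

At each time point, divide areas by tryptophan counts and normalize to 60 subunits. Keep any little peak between VP3 and VP1 out of the VP1 integral, since it is probably modified VP3. Verify an apparent VP1 loss by intact MS.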